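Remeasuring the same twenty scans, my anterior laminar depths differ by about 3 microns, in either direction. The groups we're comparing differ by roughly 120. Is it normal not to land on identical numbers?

Yes, that's completely normal, and 3 microns is very good repeatability. It's about one axial pixel on many OCT systems, and the anterior laminar surface is a slightly fuzzy boundary, so you won't pick exactly the same point each time. Small differences in placing the reference plane contribute too.

Your group difference is about forty times larger, and because the discrepancies go in both directions, there's no sign that your marking has drifted. Noise this small will have a negligible effect on the comparison. The uncertainty in that 120 microns will come mainly from variation between eyes and how many you have.

Carry on with the same method. There's no need to keep remeasuring until the numbers match. Use the first reading consistently, or the average if every scan has two, and stay masked to group while marking.

You already have what you need for a repeatability statement in the paper. Take the twenty paired differences and report their mean and the 95% limits of agreement, which are the mean plus or minus 1.96 standard deviations of those differences. Add an intraclass correlation if your journal expects one. Describe it as intraobserver repeatability, since it comes from one person remeasuring the same images, and keep both sets of readings so you can produce a Bland-Altman plot if asked.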